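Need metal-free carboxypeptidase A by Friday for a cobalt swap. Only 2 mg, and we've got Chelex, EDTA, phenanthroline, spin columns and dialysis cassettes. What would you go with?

I'd dialyse against phenanthroline in one cassette, since EDTA removes this zinc too slowly. Allow two days at 4 °C.

- Chelex-treat 50 mM HEPES, 1 M NaCl, then check the pH is 7.0 to 7.5. The salt keeps the enzyme soluble.
- Dialyse the protein in 1 ml against 250 ml of buffer containing 2 mM 1,10-phenanthroline, changing three times over 24 hours.
- Follow with four changes without chelator, since leftovers will bind cobalt.

Aim for under 5% activity, restored by zinc in a test aliquot, then add 1 to 2 equivalents of cobalt chloride (2 mg is about 58 nmol). Use acid-washed plastic throughout.

If time is short, replace the washout with two prewashed spin desalting columns, accepting some protein loss.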